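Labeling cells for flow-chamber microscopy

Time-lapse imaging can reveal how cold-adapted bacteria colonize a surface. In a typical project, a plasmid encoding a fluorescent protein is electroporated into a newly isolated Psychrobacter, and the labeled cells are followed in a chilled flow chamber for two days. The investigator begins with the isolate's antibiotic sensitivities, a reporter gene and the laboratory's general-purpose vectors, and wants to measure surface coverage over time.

Begin with a shuttle containing a native Psychrobacter replicon, unless another vector is proven in the isolate. Electroporation, like mating, merely delivers DNA, and no pulse setting rescues a plasmid that cannot replicate. Even broad-host-range pBBR1MCS-2 can have this defect, which an added native replication module can remedy. Outcomes vary across laboratories, however, and the unaltered plasmid serves for complementation in at least one strain. Therefore, introduce each candidate empty into the actual isolate, recover it intact, and measure the resistant fraction after two days without antibiotic. Insert the reporter afterward.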